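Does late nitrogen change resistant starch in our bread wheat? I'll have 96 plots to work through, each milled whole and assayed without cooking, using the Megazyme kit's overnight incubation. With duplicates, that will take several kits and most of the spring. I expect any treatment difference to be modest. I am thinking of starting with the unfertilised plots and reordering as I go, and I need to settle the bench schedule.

First I must secure enough pancreatic α-amylase of one lot for every plot, including repeats, and put its number on each run sheet. Reordering as I go could give the fertilised plots a different enzyme lot. That alone can make uncooked wheat wholemeal read twice as high, despite an identical stated activity, and I would blame nitrogen.

I would get no dependable warning from the kit controls. They can look normal through such a change, and so can purified high-amylose bread wheat starch. I'll therefore blend a jar of reference wholemeal to run beside them every time, and spread the treatments across runs.

I'll also hold back enzyme for an overlap in case stocks run low. Before any switch, well-mixed flour from each treatment and one kit control will go through in triplicate with old and new lots, all else fixed. If nothing moves beyond the precision of the test, I can continue. If any flour moves, whatever the control does, I will leave the results unpooled and rerun the comparison on one lot.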